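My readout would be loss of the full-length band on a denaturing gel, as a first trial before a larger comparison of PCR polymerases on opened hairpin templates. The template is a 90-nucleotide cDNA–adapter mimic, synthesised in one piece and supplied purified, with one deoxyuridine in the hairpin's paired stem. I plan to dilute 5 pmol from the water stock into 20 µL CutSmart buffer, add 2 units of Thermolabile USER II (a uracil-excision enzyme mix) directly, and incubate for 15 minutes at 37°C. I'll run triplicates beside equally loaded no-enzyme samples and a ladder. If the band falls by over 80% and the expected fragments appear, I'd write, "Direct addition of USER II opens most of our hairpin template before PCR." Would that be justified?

The claim requires that loss of the full-length band reflect cleavage of the hairpin backbone, in a form that carries over to PCR.

The first consideration is whether the reaction can work as described. Five picomoles in 20 µL gives 250 nM substrate. One unit nominally nicks about 10 pmol of a uracil-containing duplex in 15 minutes at 37°C, so two units provide roughly fourfold excess, and CutSmart is a compatible buffer. The lyase step favours double-stranded DNA, which the paired stem supplies, and a hairpin should fold rapidly on dilution into buffer. Because the template is purified and comes from water, there is no upstream ligation mixture to inhibit the enzymes. Any shortfall would also leave full-length material and so could not produce a false success.

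Next, the band might disappear for another reason. Unequal loading is addressed by the matched no-enzyme samples and triplicates. Nonspecific degradation or sample loss would not generate discrete fragments of the predicted sizes. Five picomoles of a 90-mer is about 150 ng, enough to measure an 80% decrease with a sensitive stain. Residual folding could shift the intact hairpin's mobility, but the untreated lanes show where it runs.

A subtler possibility is that uracil is removed without strand cleavage, and the abasic site then breaks during heating for the gel. Brief heating in ordinary formamide loading buffer is expected to cleave only a fraction of such sites, and the mix contains a lyase acting on its preferred substrate. Moreover, PCR begins with comparable heating, so any contribution would be shared by the template entering amplification.

Finally, the cut stem may remain paired at 37°C, and the new 3′ end is not directly extendable. Neither undermines the statement. Cleavage removes the covalent link that lets the hairpin snap shut after denaturation, and PCR extends from added primers. How well each polymerase copies the product is the subject of the later comparison.

None of these risks requires a change, so the trial should go ahead as planned. If the band falls by over 80% and the expected fragments appear, the sentence is justified for this template under these conditions.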